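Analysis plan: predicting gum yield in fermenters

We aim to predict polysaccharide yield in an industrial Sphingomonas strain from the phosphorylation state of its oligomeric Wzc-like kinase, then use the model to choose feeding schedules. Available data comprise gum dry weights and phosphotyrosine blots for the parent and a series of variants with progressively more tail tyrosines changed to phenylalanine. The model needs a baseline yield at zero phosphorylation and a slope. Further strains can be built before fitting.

The tail variants will initially be excluded. Phenylalanine can break the same hydroxyl contact between subunits that phosphorylation breaks, which could invert our slope.

We will instead measure three strains with intact tails: a Walker A lysine-to-alanine kinase as the provisional baseline, a phosphatase deletion, and their combination. Yield rising from inactive kinase through parent to deletion will indicate a positive slope, and the reverse order a negative one. If both single mutants fall, we will fit no single slope. The combination should match the inactive kinase, and blots will check abundance and inactivation. Only tail variants matching that baseline will count as unphosphorylated.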